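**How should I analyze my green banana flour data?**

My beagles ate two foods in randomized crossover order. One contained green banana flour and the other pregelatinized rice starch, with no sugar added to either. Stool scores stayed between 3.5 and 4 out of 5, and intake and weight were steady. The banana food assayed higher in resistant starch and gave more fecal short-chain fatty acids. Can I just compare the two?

**Best answer:** Yes. The comparison becomes misleading when a control loaded with dextrose, around 45%, causes diarrhea, probably osmotically. Its low acids, high pH and shifted bacteria then flatter the test food. Your control uses digestible starch and stools were normal, so that explanation does not apply.

Fit the usual model to acids on a dry matter basis, with diet and period as fixed effects and dog as random. Report the difference as an effect of the banana food. Published responses are mixed, and small resistant starch increases may do little, so check your confidence interval.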